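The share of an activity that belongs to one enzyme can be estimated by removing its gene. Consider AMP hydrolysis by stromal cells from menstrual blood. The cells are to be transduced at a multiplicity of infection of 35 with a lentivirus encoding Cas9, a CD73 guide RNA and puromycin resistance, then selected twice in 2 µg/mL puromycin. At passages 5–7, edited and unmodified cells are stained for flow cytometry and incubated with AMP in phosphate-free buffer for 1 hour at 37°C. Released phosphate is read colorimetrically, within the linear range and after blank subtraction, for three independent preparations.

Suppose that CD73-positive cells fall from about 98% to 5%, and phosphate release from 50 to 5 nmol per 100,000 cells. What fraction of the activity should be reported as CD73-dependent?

The edited culture is a mixed population in which 5% of cells still carry CD73, so some of the remaining phosphate comes from the very enzyme that was targeted. The size of that contribution can be estimated. If a culture that is 98% positive releases about 50 nmol, one that is 5% positive should release roughly 2.5 nmol through CD73, assuming that those cells express it normally. That is about half of the residual 5 nmol, with the rest presumably coming from other enzymes, such as alkaline phosphatase.

The measured loss is (50 − 5)/50, or 90%. Extrapolating to a culture with no positive cells would raise this to roughly 95%. Incomplete editing thus makes the measured figure slightly conservative and leaves the conclusion unchanged. It would have mattered much more had a third or a half of the cells remained positive.

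The readings can be compared directly because they are blank-subtracted, within the linear range and expressed per cell number. The tenfold fall in activity also closely tracks the loss of the surface protein, as expected for the main enzyme that converts extracellular AMP to adenosine and phosphate.

About 90% of the AMP-hydrolysing activity under these assay conditions should be reported as CD73-dependent, corresponding to 45 nmol of phosphate per 100,000 cells per hour. The variation among the three preparations and the 5% of cells remaining positive should be stated alongside it.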